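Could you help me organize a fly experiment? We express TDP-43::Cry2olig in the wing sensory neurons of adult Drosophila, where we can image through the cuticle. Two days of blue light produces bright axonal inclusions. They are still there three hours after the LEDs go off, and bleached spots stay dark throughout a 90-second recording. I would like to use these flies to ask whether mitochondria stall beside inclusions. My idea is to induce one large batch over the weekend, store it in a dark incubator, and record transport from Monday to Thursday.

Find out how long the inclusions last before spreading one batch over four days. Your bleaching experiment shows little exchange over 90 seconds, but a structure with a six-hour half-life would lose only about 0.3% of its material in that time. In worm neurons, these inclusions can be immobile after six dark hours and still dissolve at around twelve. You could spend most of the week filming axons that have already cleared.

That timing is approximate and findings differ among laboratories. Fly inclusions may last longer, so measure yours as follows.

1. Prepare separate groups for lights-off and for 1, 6, 12, 16 and 24 hours of darkness. Image each group only once, since blue excitation can reactivate Cry2olig. Add later groups if you still hope to record on Thursday.
2. Include age-matched, unilluminated fusion flies at every time. Run Cry2olig-only flies too, because prolonged lighting can leave even their clusters temporarily immobile.
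3. Count inclusions along a fixed stretch of axon, such as the first 20 micrometers. Calculate R(t) = [N(t) − D(t)] / [N(0) − D(0)], where N and D are the mean counts in illuminated and unilluminated flies, and t is time in darkness.
4. Where counts fall, confirm that the neurons are intact and their signal is mainly nuclear.
5. Record transport only while R is close to one. Stagger induction so that each batch leaves the light just before its session, and image siblings to confirm inclusions. Until you have the curve, begin immediately and finish within six hours, treating even that limit as provisional in flies.
6. Compare transport with both dark-kept fusion flies and illuminated Cry2olig-only flies, since the fusion itself or the activated tag may affect neurons.

Treat any recordings after a night in darkness as recovery experiments. Transport could remain poor because of earlier damage, even with the inclusions gone.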